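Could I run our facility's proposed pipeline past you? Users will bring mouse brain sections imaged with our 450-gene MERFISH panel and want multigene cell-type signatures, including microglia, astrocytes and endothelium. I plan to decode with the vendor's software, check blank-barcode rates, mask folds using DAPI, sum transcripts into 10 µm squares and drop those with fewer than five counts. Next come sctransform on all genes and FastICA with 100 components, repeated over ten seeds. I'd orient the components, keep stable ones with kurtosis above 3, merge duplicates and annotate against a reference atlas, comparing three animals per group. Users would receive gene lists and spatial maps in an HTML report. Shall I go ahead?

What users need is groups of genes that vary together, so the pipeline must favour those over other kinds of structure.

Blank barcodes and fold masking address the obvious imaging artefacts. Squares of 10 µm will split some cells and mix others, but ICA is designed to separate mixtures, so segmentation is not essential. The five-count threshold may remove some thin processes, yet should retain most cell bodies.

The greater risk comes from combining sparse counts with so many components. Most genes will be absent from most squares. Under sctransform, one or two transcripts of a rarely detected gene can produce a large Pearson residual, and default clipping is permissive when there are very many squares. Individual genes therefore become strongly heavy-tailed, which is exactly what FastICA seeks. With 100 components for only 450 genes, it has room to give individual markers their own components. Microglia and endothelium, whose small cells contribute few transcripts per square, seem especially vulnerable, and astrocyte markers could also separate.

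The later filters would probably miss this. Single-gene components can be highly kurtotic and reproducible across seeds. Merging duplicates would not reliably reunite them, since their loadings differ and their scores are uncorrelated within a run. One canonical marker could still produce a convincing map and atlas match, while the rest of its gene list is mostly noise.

The useful question is whether the squares need to be this small. Users want gene lists and maps, neither of which requires single-cell resolution, and ICA does not require pure bins. It does require a cell type's genes to turn up in the same bins. With only 450 genes measured, cutting a small cell and its processes across several squares scatters its few marker transcripts among them. Reducing the component number would not put those counts back together, and could leave distinct cell types combined, whereas surplus components can be merged or discarded later. Wider squares pool the fragments, and scattered cell types should remain separable while their abundance still differs from square to square. The cost is a coarser map.

The pipeline should therefore move to larger bins, starting near 40 µm, with the final width settled on a pilot section gridded at 10, 20, 40, 60 and 90 µm. Count contributors to each component as genes with loadings at least three standard deviations from the mean. Select a width well above the range where one-gene components become common, while microglia, astrocytes and endothelium each retain several markers. Kurtosis and seed stability should not guide that choice, since single genes can score well on both.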